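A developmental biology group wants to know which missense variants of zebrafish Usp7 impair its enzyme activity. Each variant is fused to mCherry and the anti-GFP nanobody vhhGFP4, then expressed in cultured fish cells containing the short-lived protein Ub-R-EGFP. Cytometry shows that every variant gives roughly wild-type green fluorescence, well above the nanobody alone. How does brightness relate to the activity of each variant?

At steady state, brightness equals synthesis divided by the degradation rate constant. Model it as G = s/(g + kpq), where s is synthesis, g is dilution, k is unhindered degradation, and p and q are the fractions of degradation remaining after binding and catalysis, respectively. A tightly bound fusion can drive p toward zero. Then G approaches s/g whatever q is, and dead variants look normal.

Raise p by introducing R35Q into the nanobody, then compare variants at equal mCherry. This is unestablished in fish cells, so first verify that wild type clearly outshines both a catalytically dead fusion and untethered enzyme.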